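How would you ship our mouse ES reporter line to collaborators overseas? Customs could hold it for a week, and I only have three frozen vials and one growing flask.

I'd expand the flask, freeze a fresh batch and send two or three of those vials in a liquid nitrogen dry shipper, keeping your original three at home. A properly charged shipper typically stays cold for ten days to three weeks, but check the model's rating and allow for transit plus the customs delay.

1. Start the paperwork now, since it usually takes longest. You'll need a transfer agreement, a customs invoice and any import permits for genetically modified or animal material. Have the recipient check whether bovine serum needs a certificate of origin.
2. Expand for a couple of passages and test for mycoplasma. Freeze about ten vials at 1 to 2 million cells each in your usual medium with 10 percent DMSO, cooling at 1°C per minute, and move them to nitrogen the next day.
3. Thaw one vial to confirm recovery, morphology and reporter function.
4. Charge the shipper according to its instructions, usually over 24 hours, and pour off all free liquid. Label it to travel upright, because lying on its side sharply shortens the hold time.
5. Have your shipping office confirm the classification, then send it on a Monday, avoiding holidays at both ends. Email the documents, culture protocol and colony photographs ahead.
6. Ask the recipient to transfer the vials straight to nitrogen, thaw one and bank their own stock.

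If you can't borrow or hire a shipper, dry ice works well with a specialist courier who agrees in writing to replenish it during customs holds. Use about 20 kg in a thick, vented insulated box, labelled UN1845, and budget on losing 2 to 4 kg a day.

A live flask filled with medium is only sensible for a dependable journey of two or three days, as ES cells would overgrow or die during a long hold. Whichever way you send them, keep enough of the new batch for a second shipment.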